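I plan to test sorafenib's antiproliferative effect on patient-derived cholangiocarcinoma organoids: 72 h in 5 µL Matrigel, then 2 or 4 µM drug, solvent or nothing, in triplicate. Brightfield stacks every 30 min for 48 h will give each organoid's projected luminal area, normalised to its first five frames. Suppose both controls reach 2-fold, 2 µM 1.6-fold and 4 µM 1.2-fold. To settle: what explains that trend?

Let's turn the areas into amounts of tissue. For a thin spherical shell, surface area scales with projected area, so if cell footprints stay constant, 2-fold means one doubling in 48 h. The treated groups manage roughly 0.7 and 0.26 doublings, giving doubling times of about 70 and 180 h. The control rate is reasonable for these organoids, and low micromolar sorafenib is a plausible range for slowing it.

Could we be watching inflation instead? A lumen growing from 100 to 141 µm in radius gains roughly 8 nL, with its wall advancing under 1 µm per hour. Secretion can easily supply that, so fluid transport could contribute. But to explain the whole trend, division would have to be equal across groups while control cells ended up with about 1.7 times the footprint of those at 4 µM, and walls roughly 40% thinner. That is possible, but it would be conspicuous. Stretching also tends to produce cycles of swelling, rupture and collapse, which our 30-minute frames can follow, whereas sustained expansion over two days usually accompanies added cells.

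Does delivery lag enough to matter? Diffusion across roughly a millimetre of gel takes about an hour, perhaps several with binding, which is short against 48 h. The matching controls also exclude an appreciable solvent effect.

The likeliest explanation is dose-dependent inhibition of organoid growth by sorafenib, mainly through reduced proliferation, with area gain cut by 40% at 2 µM and 80% at 4 µM. Those percentages describe expansion, so we would check wall thickness and add endpoint nuclear counts, EdU and a death marker before translating them into division rates.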